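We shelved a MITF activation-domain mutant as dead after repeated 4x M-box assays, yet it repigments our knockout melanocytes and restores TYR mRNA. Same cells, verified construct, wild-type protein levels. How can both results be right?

Most likely, the mutant has lost an activity that the reporter needs but native genes can do without. A 4x M-box reporter relies almost entirely on MITF's own activation domain. At TYR, partners such as SOX10 and MITF's remaining activation regions can help recruit coactivators. Alternatively, the mutant is simply weak, and enough TYR mRNA and pigment accumulate over days to look normal.

To distinguish these, compare mutant and wild type on the M-box and native TYR promoter reporters, then measure TYR, DCT, PMEL and MLANA mRNA early after induction at several doses. Include empty vector and a DNA-binding mutant. Near-normal induction even at low doses favours compensation, whereas a consistent lag suggests weak activity. If both reporters stay silent, chromatin context may matter, so rely on endogenous targets.

I'd take it off the shelf as a possible separation-of-function allele.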